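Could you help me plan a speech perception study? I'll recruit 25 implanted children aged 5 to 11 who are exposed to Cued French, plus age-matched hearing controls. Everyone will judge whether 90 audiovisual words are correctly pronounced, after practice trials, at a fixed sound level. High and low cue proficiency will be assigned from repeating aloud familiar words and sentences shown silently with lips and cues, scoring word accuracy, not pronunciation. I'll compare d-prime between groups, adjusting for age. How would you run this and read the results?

Higher d-prime in the high-proficiency group would mean that better cue readers detect mispronunciations better at a given age. You might wonder whether repetition sorts children by memory and grammar instead. For that to dominate, the material would have to tax those abilities more than it taxes decoding. Familiar items keep that load modest, age adjustment absorbs much of the developmental variation, and the main hurdle in a silent presentation is reading the lips and cues. The test is a reasonable basis for your groups.

Fix the proficiency cut-off beforehand, balance correct and mispronounced words, randomise their order, and offer breaks. Check processors before testing. Count detected mispronunciations as hits and rejected correct words as false alarms, correcting rates of zero or one before calculating d-prime. Regress d-prime on group and age, and report contrasts with confidence intervals. With roughly twelve children per implanted subgroup, only large differences will be clear, so a nonsignificant gap from controls won't establish equivalence. A high-over-low advantage would support an association between cue proficiency and speech perception.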